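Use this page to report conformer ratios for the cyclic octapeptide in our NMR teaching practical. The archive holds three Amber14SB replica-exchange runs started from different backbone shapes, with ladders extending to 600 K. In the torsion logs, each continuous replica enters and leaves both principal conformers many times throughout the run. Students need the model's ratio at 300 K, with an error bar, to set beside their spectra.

A hasty ratio would mistake time spent stuck for thermodynamic stability if the ring could not change conformation. This can happen when adjacent ψ angles must rotate in concert, and Amber14SB repeats capped near 455 K may then agree on a false answer. Such cases need a higher ceiling, changes of sampler and torsion parameters, and structure prediction across protocols. Our logs show frequent entries and exits for both conformers, so that problem is absent and normal counting applies.

1. Remove the first 10% of each run to reduce the influence of its starting shape.
2. Select only the 300 K frames, since hotter frames have different populations.
3. Assign conformers with one shared definition, so that the runs are comparable.
4. Calculate K = N_A/N_B from the frame counts in each run. Reversible sampling makes this an estimate of the model's equilibrium ratio.
5. Report the mean with its standard error, s/√3, where s is the standard deviation between runs. Individual frames are too correlated to count as independent observations.
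6. Compare directly with the spectra. Mixing in other force fields would destroy the ratio's equilibrium meaning.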